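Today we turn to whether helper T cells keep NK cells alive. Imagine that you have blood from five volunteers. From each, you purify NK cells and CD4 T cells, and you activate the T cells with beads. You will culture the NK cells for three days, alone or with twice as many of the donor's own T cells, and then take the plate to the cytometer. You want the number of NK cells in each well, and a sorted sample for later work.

Your instinct is to gate on CD3−CD56+ cells. But surface proteins can move between cells that touch. Here, anywhere from a few percent to some two fifths of the NK cells may acquire CD3, and they can stain dimly for CD4 too. Discard them and you undercount only the mixed wells, probably losing the very cells that received help. CD5 exclusion or magnetic CD3 depletion may do the same.

So first, label the NK cells with CFSE before mixing, controls included, and set up T-only wells.

Second, at harvest, separate conjugates with EDTA and pipetting. Stain for viability, CD56, CD16, NKp46, CD3 and CD4, and gate live singlets tightly.

Third, select dye-positive cells, remembering that division dilutes the dye, and confirm their NK markers. Without dye, take CD56+ cells that carry either NKp46 or CD16. CD56 alone lets in some activated T cells, and insisting on CD16 loses some NK cells.

Fourth, and this is where the count is won or lost, plot CD3 against CD4 and keep both negative and dim cells. Exclude only events as bright as T cells in the same well. A boundary from NK-only or fluorescence-minus-one controls would cut through real NK cells. Events bright for both lineages are likely conjugates.

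Fifth, count every condition this way, and report each donor's loss under strict gating as 1 − (strict count/inclusive count).

Finally, judge your sort by label or NK markers. Reasonable starting targets are 95–98% purity or better, with under about 0.5% T cells or conjugates.

The evidence is narrow: CD4 transfer is inferred, and the dye-free gate needs validating. If populations overlap, sort the CD3-dim cells, confirm by microscopy that they are single, and compare their CD5, CD4 and CD40LG transcripts with those of T cells. Borrowed protein should bring little RNA. With fresh blood, or no shift, gate conventionally.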